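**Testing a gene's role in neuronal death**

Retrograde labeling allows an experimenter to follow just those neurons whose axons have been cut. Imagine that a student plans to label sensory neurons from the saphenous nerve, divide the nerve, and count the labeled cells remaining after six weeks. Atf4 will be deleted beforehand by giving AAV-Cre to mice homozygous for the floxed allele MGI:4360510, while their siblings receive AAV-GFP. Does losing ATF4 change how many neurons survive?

A control virus accounts for the injection, but it cannot reveal a fault in the allele that both groups share. This line can be deficient before any recombination. In one colony at least, sciatic crush induces ATF4 in wild-type ganglia but none detectably in those of homozygotes. An altered splice donor in intron 1 is the probable cause. If the student's mice behave likewise, similar counts would say nothing about whether ATF4 governs survival.

The working assumption should be that they do. To find out, the student cuts the nerve in roughly three virus-free homozygotes and three wild-type siblings, then blots the corresponding ganglia from each side a day later. An independent injury marker such as p-c-Jun must rise, and wild-type ATF4 must be plainly visible. Should either fail, the assay needs adjusting first.

Normal induction in homozygotes, together with loss after AAV-Cre, justifies the original experiment. With poor or absent induction, the student should instead count neurons in wild-type mice given Atf4 shRNA or control shRNA, verifying the extent of knockdown in the ganglia.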